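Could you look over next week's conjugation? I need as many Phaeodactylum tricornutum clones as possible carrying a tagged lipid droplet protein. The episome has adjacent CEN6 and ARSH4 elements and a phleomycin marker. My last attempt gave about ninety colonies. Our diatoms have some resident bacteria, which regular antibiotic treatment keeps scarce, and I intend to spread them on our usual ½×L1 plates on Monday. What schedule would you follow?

Your most useful change comes on Monday: use ½×L1 agar containing 5% LB. Expect about twice the diatoms and, cell for cell, about twice the exconjugants. Plain plates may seem safer with bacteria present, but scarce residents do not justify giving up those gains.

- On Monday, start the lawns at 18°C under lights. Include some plain plates, because the benefit has not been widely checked across strains.
- On Friday, inspect for bacterial overgrowth and bring each harvest to 5 × 10⁸ cells/mL. Pellet 50 mL donor at OD600 0.8–1.0 and take it up in 600 µL SOC. Combine 200 µL donor with 200 µL diatoms, plate on the supplemented agar, and hold at 30°C in darkness for 90 minutes. Include a no-donor plate, then return everything to growth conditions.
- On Sunday, transfer to ½×L1 with 20 µg/mL phleomycin. Selecting straight after mating would leave almost nothing.
- After 7–10 days, count and passage colonies. Test for surviving donors on LB at 37°C and rescue episomes into E. coli.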